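A microbiologist might assume that diluting two starter cultures to equal density makes them interchangeable. However, Acinetobacter from an unshaken starter leaves much more biofilm on glass than it does from a shaken one, probably because chemical signals accumulate in still broth. Equalising the start of an assay leaves the organism's past intact.

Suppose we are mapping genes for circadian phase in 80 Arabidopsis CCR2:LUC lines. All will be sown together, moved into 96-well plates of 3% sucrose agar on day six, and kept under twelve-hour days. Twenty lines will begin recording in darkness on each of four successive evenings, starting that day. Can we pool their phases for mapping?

The queue gives each batch a different past, which can follow it into the assay.

- Starter handling corresponds to days spent in wells.
- Equal dilution corresponds to identical recording conditions.
- Biofilm yield corresponds to phase.

The last lines would appear about three hours late, obscuring or imitating inherited differences.

That size comes from seedlings, and the mechanism is unknown: each extra light/dark cycle in wells delays phase about an hour, while damping and failed fits increase. Sow on four successive days, load each batch late on its sixth day, and record from that dusk. Report failures for every line, and give them a relative amplitude error of 1, the weakest score, when assessing robustness.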